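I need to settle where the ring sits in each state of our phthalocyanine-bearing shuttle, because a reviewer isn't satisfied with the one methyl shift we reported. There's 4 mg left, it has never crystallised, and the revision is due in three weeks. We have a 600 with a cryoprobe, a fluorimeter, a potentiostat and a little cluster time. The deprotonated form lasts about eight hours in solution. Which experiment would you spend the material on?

I would spend it on ROESY of both states on the 600, because contacts between crown and axle protons locate the ring directly.

Use about 1.5 mg in a 3 mm tube with 200 to 300 ms mixing. Record proton, COSY, HSQC and ROESY spectra, then deprotonate that same sample and start a three to four hour ROESY immediately. Bracket it with proton spectra to show it survived, collect quick assignment spectra, and reacidify.

Check linewidths first, since phthalocyanines stack. Dilution or THF-d8 often helps, provided switching still works.

If the cross peaks are ambiguous, map shifts along the whole axle against the free thread in both states. Use the cluster only to illustrate the geometry, as calculations, fluorescence and electrochemistry would be too indirect for this reviewer.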